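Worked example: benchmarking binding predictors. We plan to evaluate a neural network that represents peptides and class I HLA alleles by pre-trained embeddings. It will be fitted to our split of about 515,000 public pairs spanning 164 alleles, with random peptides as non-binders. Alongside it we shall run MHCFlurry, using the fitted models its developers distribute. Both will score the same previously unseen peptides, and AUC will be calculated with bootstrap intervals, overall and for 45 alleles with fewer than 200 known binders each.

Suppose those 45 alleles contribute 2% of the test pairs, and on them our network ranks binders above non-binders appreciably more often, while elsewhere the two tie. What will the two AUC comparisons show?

Your AUC is the probability that a randomly chosen binder outscores a randomly chosen non-binder, so we can work this out from the comparisons each analysis contains. The rare-allele analysis uses only the pairs on which your network does better. In the overall analysis, assuming similar class ratios, about 96% of comparisons involve only common alleles, about 4% mix rare and common, and just 0.04% involve only rare alleles. As a rough illustration, a gain of 0.05 on the rare alleles would move the overall AUC by about 0.001 to 0.002 if it carried into the mixed comparisons.

One possible concern is that the distributed MHCFlurry models were fitted to public data, which could give them an advantage on a test set drawn from the same sources. However, you specify previously unseen peptides. Provided that covers both models' training sets, this does not alter the prediction. Their different training data simply mean that you are comparing two fitted predictors and cannot credit the difference to embeddings alone.

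Pooling alleles also makes AUC sensitive to differences in score scale between them. Those offsets would have to be large and systematically unfavourable to cancel an appreciable ranking advantage, and nothing you describe suggests that.

You should see nearly identical overall AUCs, with at most a slight edge to your network in the third decimal place, and a clearly higher AUC for your network on the 45 rare alleles. The subset's interval will be wider, but a 10% test split, for example, would leave it roughly a thousand pairs, usually enough to resolve a gain of several hundredths with a paired bootstrap of the difference. The two results are consistent: your network ranks better for sparsely characterised alleles, and their small share of the test set dilutes that advantage in the overall figure.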